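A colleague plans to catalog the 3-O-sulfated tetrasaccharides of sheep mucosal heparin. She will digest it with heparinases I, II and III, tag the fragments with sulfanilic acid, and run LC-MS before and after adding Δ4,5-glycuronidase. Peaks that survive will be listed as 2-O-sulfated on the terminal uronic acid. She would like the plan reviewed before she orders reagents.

In tagged digests of bovine mucosal heparin, 3-O-sulfated tetrasaccharides often survive glycuronidase despite having a free terminal 2-OH. Whether sheep material behaves alike is unsettled, so she should start with Δ4,5 2-O-sulfatase. She should dilute 100 µL of digest fourfold in 5 mM sodium phosphate, pH 7.0, add 20 milliunits, and leave it for 24 hours at room temperature, checking that a known 2-O-sulfated component reacts. Her catalog should list a terminal 2-O-sulfate only where a peak shrinks relative to untreated digest and a product 80 Da lighter grows.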